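Which cells does your tool leave out?

Plasmids electroporated from the ventricle of an adult mouse brain label almost none of the stem cells that grow into spheres in culture, probably because the route favours the ventricle's lining. A knockout delivered this way could leave sphere counts unchanged even if the gene were essential.

Human cells grafted into mouse brain can switch off their fluorescent marker as they become neurons. Recording only from glowing cells omits those neurons and may understate the graft's maturity. In both cases, a subset is mistaken for the whole.

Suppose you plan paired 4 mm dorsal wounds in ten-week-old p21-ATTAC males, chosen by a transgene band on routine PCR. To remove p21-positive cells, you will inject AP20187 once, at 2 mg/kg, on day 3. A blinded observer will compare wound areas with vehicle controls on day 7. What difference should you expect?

The plan treats a dosed animal as a depleted one, although untouched cells can sustain a function. The band admits heterozygotes, whose cells may express too little transgene, like the dim neurons. The injection misses the early responders, as the plasmid misses stem cells, though here the gap is in time, so the schedule needs changing rather than the route. You may find no difference and wrongly rule out a role in repair.

Laboratories report mixed outcomes, so test the following in your own colony.

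1. Breed homozygotes, which give about twice a known heterozygote's signal in genomic qPCR. One 2 mg/kg dose can delay closure with two copies but fail with one, probably through weak killing.
2. Dose shortly before wounding. Stored mRNA supplies p21 within 1.5–3 hours.
3. Stain for p21 protein at 24 hours. Count each skin layer separately, because keratinocytes may persist.
4. Make days 1–3 the primary comparison, normalising areas to day 0.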